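## A repeatable count can be one copy low

A paralog ratio test (PRT) with a single primer pair counts only the copies that amplify. A primer-site variant can stop one copy of a multicopy locus from amplifying, so the sample reads exactly one too low. The wrong integer passes confidence filters and agrees in duplicate, because every repeat misses the same copy. Undercounting is more frequent at higher copy numbers.

## Count with several markers

For exact beta-defensin copy numbers, use multiplex ligation-dependent probe amplification (MLPA) with 10 probes in the cluster and 25 single-copy reference probes. Run batches of 30–50 samples with reference DNAs of 2, 4, 6 and 8 copies. Cluster the results with a likelihood threshold of 0.6. MLPA recovers the missed copy, but costs more, takes longer and needs more DNA. Do not substitute single-marker quantitative PCR, which can also read low.

Report unconfirmed PRT calls as copies detected, such as "3 detected, 4 not excluded". Do not raise individual calls without evidence.

## Check a PRT you intend to keep

If you rely on one primer pair, retype about 50 confidently called samples by MLPA, including high counts. Run known-copy references in both assays and repeat mismatches.

If some repeatedly read lower by PRT, use multi-marker calls throughout. This detects undercounting without identifying its cause.

If none do, up to about 6% of calls could still be low. Keep the PRT if that is tolerable, and still report copies detected.

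## Where dropout is established

Dropout is established for one pseudogene-based beta-defensin PRT in Europeans, where roughly one call in ten is low. Practical experience suggests it also affects a second PRT. Other primers, loci and populations cannot be assumed safe. That pseudogene targets are especially vulnerable because they accumulate variants is an untested explanation. If routine MLPA is impractical, first try combining PRTs with non-overlapping primer sites, checking the combination against MLPA.

## When one PRT is enough

One PRT is enough for monitoring precision on the same control DNA, or for classifying a sample when one extra copy would not cross the cut-off. Cohort proportions can still be biased, because rejected calls concentrate at high copy numbers. When several independent PRTs agree, report the plain integer. Otherwise, if one copy could change your conclusion, use MLPA.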